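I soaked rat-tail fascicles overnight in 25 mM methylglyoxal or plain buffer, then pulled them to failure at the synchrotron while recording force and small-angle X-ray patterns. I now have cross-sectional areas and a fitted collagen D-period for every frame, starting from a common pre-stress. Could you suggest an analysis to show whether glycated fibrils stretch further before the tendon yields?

First compare the groups' periods at pre-stress, D₀. Methylglyoxal can shorten D₀ by 1–2 nm, while native fibrils extend only around 2.5 nm before yield. Treated fibrils can therefore show much greater strain, (D − D₀)/D₀, just by starting shorter.

If the shift is negligible, use strain. Otherwise, plot stress against absolute D and compare D at tissue yield, defined by a 0.2% offset. Report Δextension = ΔD_yield − ΔD₀, where Δ is treated minus control, with confidence intervals. Give stiffness as the maximum slope of smoothed fibril stress against D, in MPa/nm, and keep percentages secondary.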